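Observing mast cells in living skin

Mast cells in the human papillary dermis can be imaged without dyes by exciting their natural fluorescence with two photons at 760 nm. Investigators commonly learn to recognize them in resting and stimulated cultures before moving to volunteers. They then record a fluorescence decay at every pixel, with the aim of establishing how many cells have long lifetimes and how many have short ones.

In living dermis, short-lifetime mast cells give about 2.5 to 2.7 times as many photons as long-lifetime cells. Unsensitized cultures rank the other way, so settings borrowed from them tend to undercount the long-lifetime group.

Make a pilot recording of both groups at equal depth. Divide the photons your fit requires by the long-lifetime cells' binned count, and multiply the pilot exposure by the result, holding power at the same safe level. Place the detection threshold low enough to admit those cells. The ratio is known only from one instrument on forearm skin, so verify it in your pilot.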